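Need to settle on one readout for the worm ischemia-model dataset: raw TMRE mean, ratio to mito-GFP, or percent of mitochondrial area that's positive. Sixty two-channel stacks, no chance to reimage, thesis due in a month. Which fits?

I'll use the TMRE to mito-GFP ratio, measured inside a mask drawn from the GFP channel. That keeps depolarized mitochondria in the measurement and partly corrects for depth and mitochondrial content. Raw mean is more sensitive to both, while percent positive depends on an arbitrary cutoff and misses partial depolarization.

The first thing to check is whether GFP itself changes with treatment, since it dims with acidification and needs oxygen to mature. I'll plot GFP intensity by group. If it shifts consistently, the ratio is biased, and I'll use background-subtracted TMRE median within the same mask, provided acquisition settings matched. Percent positive is only better if mitochondria fall into clearly separate bright and dark populations, with the cutoff set from FCCP controls if I have them.

I'll also look for bright TMRE puncta. Severe hypoxia produces protein aggregates inside worm muscle mitochondria, and TMRE stains them, which can inflate all three readouts. If present, I'll remove them from the mask by one rule for all groups and count them separately. Polarized fragments can look similar, so I'll show results with and without exclusion.

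For each stack, I'll work on individual slices, subtract background in both channels, exclude gut and saturated pixels, apply one automatic threshold method to GFP, and divide median TMRE by median GFP. That gives one value per worm, which I'll normalize to same-day controls and plot by experiment. Neither readout corrects for dye uptake, so I'll call it relative TMRE signal.

This week I'll test a Fiji macro on six blinded stacks, freeze the settings and run all sixty. It can export all three measures, so the other two go in the appendix as a robustness check.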